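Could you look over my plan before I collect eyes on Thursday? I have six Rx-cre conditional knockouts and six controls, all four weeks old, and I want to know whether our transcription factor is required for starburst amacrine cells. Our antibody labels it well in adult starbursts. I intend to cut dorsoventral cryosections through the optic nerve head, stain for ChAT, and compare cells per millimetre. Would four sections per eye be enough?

What catches my eye is Rx-cre paired with a dorsoventral cut. This driver can recombine fully on the nasal side and patchily elsewhere, so extra sections in your plane would only sample more mixed tissue. For a cell-autonomous effect, observed loss is roughly true loss times the fraction recombined. If half the cells recombine, an absolute requirement looks like a halving.

On Thursday, mark the dorsal pole before enucleating, and keep left and right eyes apart. Wholemount one eye per mouse and stain for your factor to locate complete deletion. Do this first, because evidence for the nasal pattern is limited to one colony.

If your map agrees, section the partner eye nasotemporally, at or near the nerve head. Base your conclusion on nasal counts against nasal control fields at equal eccentricity, and list temporal counts separately. Back up any ChAT loss with an independent starburst marker.

Finally, double-label for ChAT and your factor. Starbursts retaining the factor escaped deletion, while those lacking it show that the type can persist without it.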